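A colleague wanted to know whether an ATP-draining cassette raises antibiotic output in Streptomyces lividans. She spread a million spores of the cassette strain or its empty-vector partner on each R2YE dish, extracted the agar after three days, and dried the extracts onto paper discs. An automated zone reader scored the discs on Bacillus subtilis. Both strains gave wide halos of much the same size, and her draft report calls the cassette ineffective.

Growing a thick lawn is the customary way to get extract, but it makes a poor test of this cassette. Crowding can itself induce antibiotics, probably by exhausting nutrients, so the control may already be in the state the cassette is meant to create. Discs and an automated reader inherit that problem from the source plates.

The main revision is to repeat the work at about 10³ viable spores per dish. Spread 100 µL of 10⁴ spores per mL on 20 mL of R2YE without added phosphate, and extract after 72 hours at 28 °C. Weigh dried mycelium from parallel cellophane cultures, since extra growth could also widen a halo.

Experience with this density effect differs between laboratories, so she should add dishes at 10⁴ and 10⁵ to see where her own control becomes active.

The word "ineffective" should wait until extracts of mycelium and agar have been compared on one LC-MS instrument. Matching halos can conceal tenfold or greater differences in individual compounds.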